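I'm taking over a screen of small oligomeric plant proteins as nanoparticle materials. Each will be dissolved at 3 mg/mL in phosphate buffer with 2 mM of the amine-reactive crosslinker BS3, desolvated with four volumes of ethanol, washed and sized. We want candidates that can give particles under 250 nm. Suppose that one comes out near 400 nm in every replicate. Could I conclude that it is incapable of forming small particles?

The screen would measure each material with a fastener already at work as it assembles. Contacts that would normally come undone may then persist, so the final size can reflect the fastening as much as the material.

DTSSP, which has the same reactive groups as BS3, enlarges a small tetramer's particles increasingly with dose when it is present during desolvation. Bridging is the probable cause. I can only suspect the same of BS3 and these proteins, but the error would be upward, and I could discard a good candidate. All I could conclude is that this recipe gives 400 nm.

Before rejecting it, I'd try the route most likely to give its smallest particles, with no crosslinker during desolvation. I'd pellet at 15,000 × g for 15 minutes, sonicate into amine-free buffer, and only then crosslink, starting from 5 mM for an hour at 4 °C and a Tris quench. I'd check recovery in case the cores redissolve, and size both versions in the same buffer. If early BS3 was inflating the result, the batch fixed after collection should come out smaller.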